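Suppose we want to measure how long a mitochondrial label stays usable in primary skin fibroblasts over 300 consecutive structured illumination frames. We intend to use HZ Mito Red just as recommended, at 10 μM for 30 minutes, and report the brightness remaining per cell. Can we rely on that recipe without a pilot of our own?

The cells are fibroblasts, whereas this recipe is known to give no endoplasmic reticulum (ER) signal over hundreds of frames in U-2 OS cells. Keep the dye and loading together, but run a check, which follows from how brightness adds up.

After background subtraction, a cell's summed intensity is W = A × m + O, where A is mitochondrial area, m is mean mitochondrial intensity and O is everything outside. Usable signal is m. Fractional loss of W therefore tracks it when area is steady and O is small. MitoTracker Red at 0.5 μM breaks that condition in continuously imaged U-2 OS cells by appearing in the ER, which flatters its stability.

So separate the terms. Record one movie, try thresholding each frame, and verify that dim mitochondria are included and ER excluded. Plot unscaled cell, mitochondrial and outside intensities, then compare an unexposed field with frame one. An outside rise confined to the exposed field is driven by light. Track width too, since swelling can occur without visible leakage.

If the curves agree and outside signal stays low, report brightness per cell. If they diverge, report m.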